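Whatever greatly outnumbers your sample molecules can change their behaviour, even if it was added only to keep conditions steady. Users measuring protein shape by ion mobility meet this with buffer salts. Some disordered chains stay compact because their positive and negative stretches attract. Plentiful ions weaken that pull, and the instrument faithfully reports an expansion caused by the solution.

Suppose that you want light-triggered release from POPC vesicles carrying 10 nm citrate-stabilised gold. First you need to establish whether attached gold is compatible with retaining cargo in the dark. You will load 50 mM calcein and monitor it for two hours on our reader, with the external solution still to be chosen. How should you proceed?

Balancing concentrated cargo requires a concentrated solute outside, which may influence the very stability being measured. Customary NaCl would correspond to the spray buffer, and your decorated vesicle to the protein, though no shared mechanism is established. This gold causes rapid leakage in 100 mM NaCl but attaches with negligible leakage in low salt. Testing only saline could persuade you that attachment inevitably ruins the carrier.

Because the damage requires gold and salt together, gold-free controls will look sound. Please bring vesicles in buffered sucrose, plus sucrose and NaCl media matched in buffer and pH and to the measured internal osmolarity. Read bare and decorated vesicles in each, normalise to Triton lysis, and report retention by medium, keeping the saline result for any physiological application.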